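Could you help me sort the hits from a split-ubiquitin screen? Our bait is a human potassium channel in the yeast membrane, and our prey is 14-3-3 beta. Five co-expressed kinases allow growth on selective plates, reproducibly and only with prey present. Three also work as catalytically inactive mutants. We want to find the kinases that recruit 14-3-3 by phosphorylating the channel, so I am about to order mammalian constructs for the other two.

Order active and inactive constructs for all five. Split ubiquitin reports proximity, and 14-3-3 binds many kinases. A kinase could hold it beside the channel and also phosphorylate the channel. If holding the pair together already gives growth, inactivating the enzyme changes nothing visible. Label those three "phosphorylation undetermined".

Express the channel in mammalian cells with active kinase, inactive kinase or empty vector, and confirm comparable expression. Immunoprecipitate the channel and divide its phosphoprotein stain signal by its total protein signal. From equivalent lysates, capture it on immobilized recombinant 14-3-3 and divide bound channel by input.

Advance any kinase whose active form raises both ratios above both controls by more than replicate variation, however its mutant grew. Call negatives "not detected", because the stain can miss a single site.

Kinase co-immunoprecipitation with 14-3-3 would make bridging plausible, but would not disqualify a hit. Evidence on how often bridging hides catalysis is thin, so let these measurements decide. Showing that a candidate phosphorylates the channel directly will take purified proteins.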